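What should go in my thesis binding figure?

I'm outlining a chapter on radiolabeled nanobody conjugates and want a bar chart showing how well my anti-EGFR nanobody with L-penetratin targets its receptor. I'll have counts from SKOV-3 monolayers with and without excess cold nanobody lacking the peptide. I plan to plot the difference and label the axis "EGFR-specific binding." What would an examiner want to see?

An examiner would want the same two conditions on verified EGFR-free cells, ideally knockout SKOV-3, handled identically. Your type of conjugate binds nominally negative HEK293 cells, and cold peptide-free nanobody prevents some of that binding. Your bar alone therefore establishes neither receptor binding nor a lower limit for it.

You may be asked why that happens. The nanobody portion might make nonspecific surface contacts that excess nanobody competes away. Or HEK293 cells might have a little EGFR, with penetratin stabilizing binding to it. Neither explanation is established, and you need the control either way. The distinction does matter for subtraction: under the second explanation, deducting a HEK293 drop would discard real signal, which is why your negatives must be verified.

Plot total and blocked binding for both lines, showing the replicates. If the knockout drops beyond their scatter, the first thing to try is SKOV-3 drop minus knockout drop. Put that bar beside the uncorrected one, captioned as an unvalidated estimate assuming equal displaceable background.

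For your current draft, change the axis to "Blockable binding" and schedule the knockout run.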